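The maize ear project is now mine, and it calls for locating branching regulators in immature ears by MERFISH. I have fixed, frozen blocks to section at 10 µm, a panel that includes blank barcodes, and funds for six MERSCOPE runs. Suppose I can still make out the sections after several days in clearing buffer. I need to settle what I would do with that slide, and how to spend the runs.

I'll spend one run as a pilot on the visible sections, and compare detections per gene barcode with detections per blank barcode. Blanks target no RNA, so they show me the level of false calls.

My reason for trying is that fixed, frozen 10 µm sections of young wheat inflorescence stay visible and still give good data. Insisting on transparency, as for animal tissue, could have me throwing out usable maize. But the wheat behavior isn't established for maize ears, so the other five runs can wait for the answer.

I'll borrow the wheat routine. Before hybridization, I'll photobleach for 3–8 hours in 70% ethanol, viewing DAPI-channel autofluorescence before and after at matching settings. After embedding come one day with proteinase K at 47 °C and one to four days in plain clearing buffer at 37 °C. If background remains high on run day, I'll bleach for 3 more hours. Then I'll stain with DAPI and PolyT and check the nuclei. I'll mount spares to allow for uneven capture.

If the expected genes stand far above the blanks, I'll commit the remaining runs without waiting for transparency.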